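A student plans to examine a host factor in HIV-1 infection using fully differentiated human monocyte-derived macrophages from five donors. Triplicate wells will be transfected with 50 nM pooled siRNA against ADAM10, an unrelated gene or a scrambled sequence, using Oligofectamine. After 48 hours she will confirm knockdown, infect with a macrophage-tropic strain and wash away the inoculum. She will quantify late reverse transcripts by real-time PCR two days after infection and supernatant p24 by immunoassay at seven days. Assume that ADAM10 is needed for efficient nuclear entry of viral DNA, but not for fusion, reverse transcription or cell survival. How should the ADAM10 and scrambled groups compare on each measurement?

If I imagine her reaching the wrong conclusion with good knockdown and well-behaved control siRNAs, I look first at the PCR. Virus stocks can carry plasmid or producer-cell DNA that amplifies like late reverse transcripts, and it would appear equally in every group. If it dominated, she would see equal signals whatever had happened to reverse transcription. Washing reduces this background, and DNase treatment with a reverse transcriptase inhibitor well would measure it. Here, though, reverse transcription is assumed to be intact, so carryover would weaken her evidence without changing the expected comparison.

Next I wonder about timing. If virus had already spread in the scrambled wells by day two, they would contain extra DNA, and she might wrongly place the block at reverse transcription. That would require second-round DNA to rival the first round. Macrophages have low nucleotide pools and reverse transcribe slowly, so the first round should still dominate at 48 hours. Faster decay of DNA stranded outside the nucleus could also open a gap, but probably a modest one while synthesis is continuing.

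Finally, could knockdown fade before day seven? These cells do not dilute siRNA by dividing, and the first round meets the block while knockdown is established. Some recovery might narrow the difference, but is unlikely to erase it.

I expect late reverse transcripts to be similar in the two groups at day two, and p24 to be clearly lower with ADAM10 siRNA at day seven, because less DNA reaches the nucleus and integrates. That pattern places the block after reverse transcription, and fewer 2-LTR circles would point more specifically to nuclear entry.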